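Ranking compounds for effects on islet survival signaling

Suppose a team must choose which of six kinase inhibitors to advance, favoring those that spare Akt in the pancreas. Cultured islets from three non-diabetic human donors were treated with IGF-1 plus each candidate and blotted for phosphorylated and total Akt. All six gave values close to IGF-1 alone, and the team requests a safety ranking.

A ranking is meaningful only if there was a response to inhibit. In isolated human islets, sustained mTOR/S6K1 feedback on IRS proteins often disconnects the receptor from Akt. The IGF-1 reference may therefore be at baseline, making a harmful compound appear innocent.

First compare IGF-1 with vehicle. If the difference is small, restore the response by restraining mTOR. Incubate groups of 150 overnight-recovered islets in 1 mL of serum-containing medium for 90 minutes at 37°C with 100 ng/mL IGF-1 plus 10, 20 or 50 µM MSDC-0160. Include vehicle and single-agent groups. For each donor, calculate:

Fold response = (phospho-Akt/total Akt in treated islets) ÷ (phospho-Akt/total Akt in vehicle).

Select the lowest concentration that clearly raises both Thr308 and Ser473 beyond IGF-1 alone. Pretreatment with the PI3K inhibitor LY294002 should eliminate the increase. Then retest the candidates and rank them by how much of this restored response they preserve.

Evidence for the rescue is limited and varies among laboratories, so its size must be established locally before any candidate is cleared.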